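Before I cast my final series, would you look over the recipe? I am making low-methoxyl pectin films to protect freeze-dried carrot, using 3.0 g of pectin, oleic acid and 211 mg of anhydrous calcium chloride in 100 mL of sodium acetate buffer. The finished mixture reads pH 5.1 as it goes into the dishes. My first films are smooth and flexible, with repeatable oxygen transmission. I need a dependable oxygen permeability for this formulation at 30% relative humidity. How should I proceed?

Go ahead with the recipe as written. Calcium chloride becomes a concern in unbuffered pectin, where it can drop the pH to about 3.5 and leave half the carboxyl groups protonated. In that setting, equimolar calcium propionate or acetate can improve the oxygen barrier, probably by making more groups available for crosslinking.

Your buffered mixture is at 5.1 with the calcium already in it. Its estimated ionization is 1/(1 + 10^(3.5 − 5.1)), or about 98%, so another salt would have almost nothing left to ionize. Evidence for switching is mixed even without buffer, and you could check it with a side-by-side casting if you ever remove yours.

Prepare at least three independent batches, confirming the final pH of each, and dry them identically. Condition the films at 30% relative humidity, measure thickness at several points, and record steady oxygen flux at that humidity and a fixed temperature. Divide flux by the oxygen partial pressure difference, then multiply by thickness. Report the mean and the spread between batches, along with the buffer composition and test conditions.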